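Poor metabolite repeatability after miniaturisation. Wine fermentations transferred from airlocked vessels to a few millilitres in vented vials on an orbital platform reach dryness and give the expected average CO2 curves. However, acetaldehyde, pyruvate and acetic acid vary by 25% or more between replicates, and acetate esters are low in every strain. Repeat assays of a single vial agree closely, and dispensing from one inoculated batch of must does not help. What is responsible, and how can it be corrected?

Shaking is the likeliest cause, probably through uneven oxygen entry. In a few shaken millilitres, small differences in aeration shift acetaldehyde, pyruvate and acetic acid, while oxygen represses acetate ester synthesis in every vial. Average CO2 curves can remain normal.

Stop shaking and use 5 mL in needle-vented 10 mL vials, expecting slower fermentation. Chill and sample each vial promptly at dryness, when CO2 stops protecting it.

This may not help in every setup, so compare metabolite levels and scatter in six current vials, six static vials and the original vessels using one strain. Evaporation may also strip esters, so weigh blanks containing 12% ethanol alongside them to reveal uneven losses.

If scatter persists, fill vials to about three quarters, flush the headspace with nitrogen, and fit butyl septa with water traps or check valves. If fermentation then stalls, add 10 mg/L ergosterol and 420 mg/L Tween 80. Failing that, measure metabolites in airlocked ferments of 50 to 100 mL.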